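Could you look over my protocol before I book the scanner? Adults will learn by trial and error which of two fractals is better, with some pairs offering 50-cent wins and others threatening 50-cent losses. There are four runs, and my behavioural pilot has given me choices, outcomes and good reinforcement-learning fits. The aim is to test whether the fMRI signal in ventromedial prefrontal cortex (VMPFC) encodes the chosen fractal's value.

The standard analysis regresses VMPFC activity on chosen value, but people feel surer when that value is high, so unmeasured confidence could produce the same result.

Add a 50–100% rating between each choice and its feedback: "How likely is it that you chose the better fractal?" Let confidence and chosen value compete on a single cue regressor spanning wins and losses, without orthogonalisation. Z-score each within participant and run to make the coefficients comparable. Using an independently defined VMPFC region, test them against zero and each other. Your claim requires value to survive that competition.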